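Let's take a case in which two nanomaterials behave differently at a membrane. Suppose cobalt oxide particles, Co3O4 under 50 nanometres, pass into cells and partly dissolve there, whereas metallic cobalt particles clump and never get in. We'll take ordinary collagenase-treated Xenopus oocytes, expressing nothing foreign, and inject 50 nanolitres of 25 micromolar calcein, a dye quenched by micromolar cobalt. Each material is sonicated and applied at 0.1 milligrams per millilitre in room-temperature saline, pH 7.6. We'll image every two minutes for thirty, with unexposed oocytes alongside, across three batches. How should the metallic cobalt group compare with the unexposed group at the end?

Your dye reports dissolved cobalt inside the oocyte, so the question is whether the metal can supply that without any particles entering. Metallic cobalt does corrode in aerated saline, and 0.1 mg/mL is about 1.7 millimolar total cobalt. Even a few percent dissolving would put tens of micromolar in the bath, while your calcein ends up at only roughly 1 to 3 micromolar in the cell.

Those ions still need a way across the membrane, though. To quench appreciably, the oocyte would have to accumulate a sizeable fraction of a picomole or more within half an hour, with additional uptake needed to cover binding by cytoplasmic ligands and yolk. That would be easy with an expressed metal transporter such as DMT1, but native oocytes have low divalent metal uptake, and pH 7.6 gives little help to proton-coupled transport. Their small surface relative to volume also works against it. Collagenase removes the follicle cells but leaves healthy oocytes with a tight membrane. Some cobalt may trickle in, but I would expect its effect to be small, with an occasional damaged cell fading conspicuously.

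Dark clumps could also block some light. They would need to cover a meaningful part of the imaged surface, however, and at this loading they should mostly settle as scattered specks. Bleaching and slow dye loss will affect the unexposed group equally.

I would expect the metallic cobalt group to be about as bright as the unexposed group at thirty minutes, with both near their starting fluorescence or showing the same slight downward drift. The Co3O4 group should be the one that dims clearly, because those particles carry cobalt across the membrane and release it beside the dye.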